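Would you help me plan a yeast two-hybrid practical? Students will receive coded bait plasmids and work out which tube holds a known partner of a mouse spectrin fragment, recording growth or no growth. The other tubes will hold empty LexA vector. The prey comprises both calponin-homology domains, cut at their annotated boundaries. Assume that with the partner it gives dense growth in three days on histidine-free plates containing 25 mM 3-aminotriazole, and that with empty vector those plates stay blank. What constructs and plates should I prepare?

Use the prey you have, with both domains whole. The time to add a cut inside a domain is when you are mapping or searching for an interaction and a weak or absent signal could mislead you. With paralemmin-1 as bait, for instance, βII-spectrin preys cut between domains give little or nothing, and removing the first helix of CH2 along with CH1 makes the signal strong. Your prey already grows densely with its partner and not at all with empty vector, and the students only have to detect that. A trimmed version would not change their answer.

Prepare the practical as follows.

1. Make enough prey plasmid, partner bait and empty bait vector for the class. Code the unknown tubes, and give each bench a labelled sample of each bait plasmid as its positive and negative controls.
2. Pour one set of plates that selects only for the two plasmids. Pour a second set that also lacks histidine and contains 25 mM 3-aminotriazole, adding the inhibitor after the agar has cooled to about 55 °C. A single concentration is enough because nobody is ranking strengths.
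3. Have students transform the reporter strain with the prey plus each bait, and grow the transformants at 30 °C on the plasmid-selection plates.
4. Have them suspend three separate colonies per combination in sterile water at similar densities, then spot equal volumes on both kinds of plate. Heavy inocula can look like growth, so keep the suspensions light.
5. Read the plates after three days. Every spot should grow on the plasmid-selection plate, which shows that live cells were applied. On the test plate, the positive control should grow and the negative should stay blank.

If a bench's controls fail, have those students repeat the spotting from fresh colonies. If the controls behave, they should name the coded tube that supports growth on the test plate as the partner.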